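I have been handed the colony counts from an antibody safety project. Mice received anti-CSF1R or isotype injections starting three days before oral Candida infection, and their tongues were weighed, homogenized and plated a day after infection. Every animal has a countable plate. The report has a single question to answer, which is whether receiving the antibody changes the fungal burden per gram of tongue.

Does it matter here which cells disappeared? It would if I were attributing an effect to macrophages, since brief blockade in infected tongue removes Langerin⁺ dendritic cells and largely spares Langerin⁻ macrophage-like cells. But this report asks only about receiving the antibody, and the isotype comparison answers that directly.

I will proceed normally. Burden equals colonies × dilution factor × homogenate volume ÷ plated volume ÷ tongue mass. I will compare log burdens using Welch's t test and report the treatment's fold effect with its confidence interval.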